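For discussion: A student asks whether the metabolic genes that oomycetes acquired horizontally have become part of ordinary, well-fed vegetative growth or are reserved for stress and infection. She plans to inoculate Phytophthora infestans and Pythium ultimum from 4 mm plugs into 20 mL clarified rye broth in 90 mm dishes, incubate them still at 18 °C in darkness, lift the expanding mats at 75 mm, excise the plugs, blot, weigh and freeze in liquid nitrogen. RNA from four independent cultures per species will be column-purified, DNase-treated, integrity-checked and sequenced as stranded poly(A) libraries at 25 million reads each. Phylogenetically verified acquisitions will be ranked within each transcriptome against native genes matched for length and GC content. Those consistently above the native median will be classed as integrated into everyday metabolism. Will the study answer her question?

The final ranking reflects whichever hyphae supplied the RNA, so their condition matters as much as the sequencing. Removing the plug discards the original inoculum, and prompt blotting and freezing should limit handling responses. Poly(A) selection is unlikely to lose acquired genes, since even those of bacterial origin are now transcribed and polyadenylated by the oomycete nucleus. Residual rye RNA should be scarce and distinguishable by mapping, while matching for length and GC content addresses the main library biases.

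The harder issue is what a 75 mm mat contains. It covers about 70 percent of the dish and has grown for days in unstirred broth roughly 3 mm deep. Its edge is still advancing, but the older interior sits in locally depleted medium and may be short of oxygen, recycling its contents or, in Phytophthora infestans, sporulating. An outer band 5 mm wide makes up only about a quarter of the mat's area, and excising the plug removes almost none of the older tissue. Much of the RNA could therefore come from hyphae that are no longer well fed.

A gene induced strongly by starvation in that interior could exceed the native median and be classed as everyday metabolism, which reverses its true role. Transporters and secreted degradative enzymes, common among these acquisitions, are especially plausible cases. All four cultures would reproduce the error. Equal diameter also does not mean equal physiology, because Pythium ultimum reaches it much sooner. Separately, abundance in one condition cannot show that a gene is reserved for another, since a modestly expressed enzyme may work constantly.

As designed, the study is quite likely to blur the two alternatives, although the extent of interior stress is uncertain. Two changes are warranted. First, take the well-fed RNA only from the growing margins of younger mats kept in regularly refreshed broth. Second, compare each gene against deliberately starved and infection samples, so that classification rests on whether it is already expressed during fed growth or appears mainly on induction.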